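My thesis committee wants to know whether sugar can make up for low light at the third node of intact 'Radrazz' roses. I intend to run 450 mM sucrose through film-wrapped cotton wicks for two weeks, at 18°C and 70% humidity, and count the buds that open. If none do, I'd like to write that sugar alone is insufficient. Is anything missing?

That sentence needs a different feeding route and evidence that the sugar arrived. Under your conditions, evaporation concentrates solutions of 300 mM or more until they crystallize along the cotton, even inside wrapping. It isn't settled whether this reduces the dose, or by how much, but your committee could fairly ask whether the plants were underfed.

Use the rachis, the central stalk of the leaf at node three. Fix a 1.5 mL reservoir beside it, remove all but the two leaflets nearest the stem, and immerse the cut tip at once. Keep it covered with solution, and recut it by 0.5 cm after a week. Feed controls mannitol the same way. A 300 mM solution is workable, though osmotically weaker than your sucrose.

Include ¹³C-sucrose as about 3% of the sugar, and compare stem enrichment on days four and eight against plants given water by rachis. Add bud samples to show import there. In low light, sucrose can reach the stem and still leave buds dormant, so if delivery is confirmed and nothing opens, report that negative result.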